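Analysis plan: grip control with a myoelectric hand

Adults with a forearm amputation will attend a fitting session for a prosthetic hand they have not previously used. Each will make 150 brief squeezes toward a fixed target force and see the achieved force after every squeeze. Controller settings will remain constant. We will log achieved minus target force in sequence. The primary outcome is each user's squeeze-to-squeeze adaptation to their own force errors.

A quick regression over every squeeze would understate adaptation, because large, same-direction errors made while learning the controller would dominate it.

We will therefore identify each user's plateau. Candidate windows will end at squeeze 150 and grow backward singly from ten squeezes to the full record. The one whose robust mean error has the narrowest 95% confidence interval will be retained. Our index will be minus the slope from robustly regressing subsequent error change on current error, with an intercept, inside that window. Windows that are very short, trending or off-center will be flagged as unreliable.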